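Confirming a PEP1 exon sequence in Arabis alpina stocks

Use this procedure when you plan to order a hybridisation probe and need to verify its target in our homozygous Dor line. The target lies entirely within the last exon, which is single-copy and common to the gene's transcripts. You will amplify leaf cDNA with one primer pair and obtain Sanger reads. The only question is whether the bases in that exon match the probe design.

One primer pair is sufficient here. Forward primer choice matters when you want Dor's complete PEP1 coding sequence, because its two first exons give two forms and different primers favour different ones. This target lies in a shared, single-copy exon of a homozygous line, so either form gives the same answer.

1. Make cDNA from DNase-treated leaf RNA, and include a control without reverse transcriptase to reveal any genomic carryover.

2. Amplify with one pair flanking the target, leaving at least 50 bases on either side, because the start of a Sanger read is poor.

3. Check for a single band and a blank control, then purify the product, since leftover primers spoil the trace.

4. Sequence the product directly in both directions. Cloning is unnecessary, and a direct read averages out scattered polymerase errors.

5. Align both reads with the design. If they match it, order the probe. If both show the same difference, correct the design to that base and then order it.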